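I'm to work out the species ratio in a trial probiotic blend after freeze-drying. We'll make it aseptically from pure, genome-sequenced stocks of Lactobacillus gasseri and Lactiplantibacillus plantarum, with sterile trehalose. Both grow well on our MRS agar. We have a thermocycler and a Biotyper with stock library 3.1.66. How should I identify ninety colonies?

Medium bias is the obvious worry, but both strains grow well on these plates.

Direct spotting would be quickest, though it names each unknown after its nearest reference. Such matching can slip between close relatives, probably because their profiles overlap. With this library, a probiotic isolate called L. zeae at 1.7–2.0 is most likely L. rhamnosus, despite that species' thirteen reference spectra, and needs testing for it first.

For that to distort my ratio, though, a member of the L. casei group has to be on the plate. This blend comes from two sequenced stocks, in different genera, and neither belongs to that group. Calls for other species are almost always right even at modest scores.

So I'll pick colonies at random, spot them directly, add matrix and count the names as reported. No PCR is needed.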